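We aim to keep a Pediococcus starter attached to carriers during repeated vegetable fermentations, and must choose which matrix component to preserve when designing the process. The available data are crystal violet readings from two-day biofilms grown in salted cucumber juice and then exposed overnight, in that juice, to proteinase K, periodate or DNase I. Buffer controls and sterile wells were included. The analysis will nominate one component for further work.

We will divide each blank-corrected treatment reading by its blank-corrected, fully matched buffer control, test both directions, and nominate a component whose digestion lowers staining. DNA remains a candidate because it may scaffold lactic acid bacteria at two days, and DNase can work in salty spent medium. Protease and periodate can increase staining, possibly by loosening cells that stay attached, so darker wells will not count as improved immobilization. Because evidence for this is sparse and strains differ, attached cell counts will check any increase and confirm our choice.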